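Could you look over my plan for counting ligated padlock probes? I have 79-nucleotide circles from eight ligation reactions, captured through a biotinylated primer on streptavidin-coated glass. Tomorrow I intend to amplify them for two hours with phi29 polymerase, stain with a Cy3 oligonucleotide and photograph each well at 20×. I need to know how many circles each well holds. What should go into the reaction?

Most people would use the supplied buffer alone, but on this glass the products then spread into faint, irregular shapes with several peaks. Some get missed and others counted twice. Include 15% PEG 4000 during amplification to get about one bright, round spot per captured circle.

Per well, mix 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of polymerase (10 U/µl) and 27.75 µl of water. Skip compaction oligonucleotides, which give far fewer spots.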